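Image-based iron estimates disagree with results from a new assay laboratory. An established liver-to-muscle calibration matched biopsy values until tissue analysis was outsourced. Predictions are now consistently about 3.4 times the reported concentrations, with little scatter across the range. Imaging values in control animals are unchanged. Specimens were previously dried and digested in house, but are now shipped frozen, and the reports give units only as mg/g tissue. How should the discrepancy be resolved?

The new laboratory is almost certainly reporting per gram of wet tissue, while your calibration predicts dry weight concentrations. Liver is about 70% water, and a factor of 3.4 corresponds to 71%. The tight scatter and stable controls both fit.

- Ask whether specimens are weighed as received or after drying.
- If they are weighed wet, request drying to constant weight, or convert using measured wet/dry ratios. Multiplying existing results by 3.4 is reasonable provisionally, although fatty livers contain less water.
- If they already report dry weight, check their dilution calculations and digestion recovery with a certified liver reference material.

Keep your calibration, and confirm by splitting five or six specimens between both methods. Weigh samples before freezing and seal them tightly, since small biopsies lose water quickly.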